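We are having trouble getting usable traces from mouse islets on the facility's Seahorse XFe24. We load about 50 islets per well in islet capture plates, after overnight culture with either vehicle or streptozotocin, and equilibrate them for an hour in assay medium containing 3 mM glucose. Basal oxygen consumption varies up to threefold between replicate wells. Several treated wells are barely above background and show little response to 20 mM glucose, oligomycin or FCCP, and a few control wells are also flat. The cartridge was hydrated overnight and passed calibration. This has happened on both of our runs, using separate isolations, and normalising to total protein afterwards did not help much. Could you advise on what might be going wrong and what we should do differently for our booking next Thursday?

My best bet is that islets are being lost or displaced from the measuring area, with streptozotocin toxicity on top. Flat controls mean the treatment cannot explain everything.

- Check loading first. Photograph each well before and after the run. Missing or peripheral islets, or bubbles, in the flat wells would confirm this. Settle islets in the central depression, prewet the screens, seat them fully and add medium slowly.
- Too little living tissue is next, so check your dose. Overnight streptozotocin can be beta-cell selective near 1 mM yet kill almost the whole islet at 1.5 mM, leaving little to respire. Protein assays still count dead cells and residual albumin. Stain spare islets for viability, and load about 70 of similar size per well, normalising to imaged area or DNA.
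- Controls may be poorly recovered. Rest islets overnight before treating, and discard ragged or dark-centred ones.
- If basal respiration is good but responses are absent, check that the ports emptied. Islets respond slowly, so try about 5 µM oligomycin, allow six or more cycles, and titrate FCCP around 1 to 4 µM.

Before Thursday, practise loading and test 0.25, 0.5 and 1 mM freshly dissolved streptozotocin, since the window may differ in your hands. Choose a dose that leaves islets mostly intact, and check that non-beta cells survive before calling the effect beta-cell specific. On the day, run at least five wells per group, include untreated islets, and finish with rotenone and antimycin A. If well-positioned controls still vary, switch to dispersed islet cells on coated standard plates.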